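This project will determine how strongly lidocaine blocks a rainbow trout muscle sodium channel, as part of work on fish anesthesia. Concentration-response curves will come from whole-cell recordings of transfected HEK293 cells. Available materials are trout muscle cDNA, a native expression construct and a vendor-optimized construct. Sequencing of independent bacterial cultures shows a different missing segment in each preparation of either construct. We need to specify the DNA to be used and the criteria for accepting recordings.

**Construct.** Neither existing plasmid will be used. Conventional optimization has left this gene unstable in E. coli, and repeating it could leave the responsible features untouched. The replacement will be designed for maximum nucleotide divergence with an identical protein.

**Design.** Directly sequenced cDNA amplicons will define the reference. Each codon will become the synonym with the most mismatches to that reference, with ties decided against the vendor's sequence. Newly introduced repeats, promoter-like motifs, GC extremes and rare-codon runs will be removed. Candidates will be ranked by the fraction of coding bases still matching the reference, and the lowest practical candidate will be synthesized without further optimization after its translation is checked.

**Acceptance.** The approach has only qualitative support from two frog channels, and the divergence needed is unknown. Each preparation must therefore pass digestion and complete sequencing, and the plasmid must remain intact when regrown. Weak expression alone will not be treated as a deletion.

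**Analysis.** Where baseline currents clearly exceed mock controls, fractional block will be fitted with the Hill equation to estimate the half-blocking concentration.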